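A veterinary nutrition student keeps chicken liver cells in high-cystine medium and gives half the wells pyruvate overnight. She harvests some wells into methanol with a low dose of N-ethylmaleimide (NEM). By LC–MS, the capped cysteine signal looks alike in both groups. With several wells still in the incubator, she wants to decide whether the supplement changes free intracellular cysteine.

Extract the remaining wells without NEM and measure cysteine's irreversible triose phosphate conjugates, 1DC and 3GC.

1. Why is her first result inconclusive? Even dilute NEM pulls cysteine out of its reversible pyruvate adduct, so free and bound cysteine are counted together.

2. How should she compare the groups? She should extract in 80% methanol, adjust for cell volume, run HILIC–MS and compare each conjugate's ratio to its labelled standard.

3. What would lower ratios mean? They suggest less free cysteine, provided triose phosphates and conjugate export are unchanged. Evidence is limited, so she should confirm that the ratios follow cystine supply.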